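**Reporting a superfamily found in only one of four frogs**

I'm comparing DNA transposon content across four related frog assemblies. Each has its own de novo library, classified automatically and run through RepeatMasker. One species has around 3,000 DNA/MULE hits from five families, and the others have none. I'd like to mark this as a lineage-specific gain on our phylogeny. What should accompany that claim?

It needs evidence that those five families really are Mutator-like elements (MULEs). Your 3,000 hits rest on just five naming decisions, which RepeatMasker copied from the library. A single mistaken name can create an apparent gain, and raising the score cutoff only selects better matches to the misnamed sequence.

1. Pull the five consensuses from the library.
2. Translate them in all six frames and search against trusted transposases from diverse MULE clades and other superfamilies, especially the related hAT and P groups. Keep the entries you are testing out of that set.
3. Use profile alignment, for instance in MUSCLE, to add them to a curated alignment of the DDE catalytic domain. Spend most of your care here, checking that all three catalytic residues and the conserved blocks around them fall into place. Put ambiguous sequences that align into a maximum-likelihood tree, and omit those that won't align.
4. Use structure only as corroboration. Target site duplications of 8–11 bp are typical, but terminal inverted repeats may be long or missing, and a zinc finger isn't diagnostic.
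5. Keep any family lacking a recognisable transposase unconfirmed, unless its ends and target site duplications connect it to a validated one.
6. Run tBLASTn on all four assemblies with one transposase from each known clade, and put new hits through the same checks. The other libraries may simply have missed the family.
7. Count insertions of validated families and list the rest separately. If nothing survives, enter "none confirmed" with the raw number in a footnote. If you can't do the checks, label the number unverified.

To see whether you are being too strict, withhold some known, divergent MULEs from the references and make sure they pass.

Horizontal transfer can produce a real gain in one species. Equally, failure doesn't demonstrate absence, since ancient or nonautonomous copies may have lost the domain. Evidence for true vertebrate MULEs is thin, so show your alignment.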